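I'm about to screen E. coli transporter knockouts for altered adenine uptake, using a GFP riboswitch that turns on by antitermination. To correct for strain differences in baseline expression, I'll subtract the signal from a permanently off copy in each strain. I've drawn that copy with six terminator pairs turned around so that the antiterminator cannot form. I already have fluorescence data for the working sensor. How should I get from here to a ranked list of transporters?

Validate the baseline first, or your subtraction could scramble the ranking. Turning around just four loop-end pairs can spoil termination despite intact pairing, leaving your reference on. Limits are poorly charted, so build versions with one, two, three and more flips from each end of the shared segment. Test each without the aptamer and upstream antiterminator strand, dividing background-subtracted fluorescence by that of a no-terminator reporter. Choose the smallest that terminates like wild type and, as a complete switch, stays dark with and without adenine. Then rank strains by sensor minus reference.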